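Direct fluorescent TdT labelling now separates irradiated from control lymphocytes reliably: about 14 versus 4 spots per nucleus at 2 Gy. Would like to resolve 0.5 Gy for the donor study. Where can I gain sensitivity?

Your best gains are probably in reducing variation in the background, shortening the time for repair and labelling more of the ends. Assuming a linear response, 0.5 Gy adds about 2.5 spots to a baseline of 4. With 200 nuclei per condition, the Poisson error on that difference is only about 0.23 spots, so differences between slides and donors are likely to set the limit.

I would work in this order:

- Stop repair promptly. Irradiate on ice, keep the cells cold and fix within minutes, because many breaks rejoin quickly at 37 °C. If you currently allow recovery, this could be the largest gain.
- Pair every donor with their own sham sample. Put both on the same slide with one master mix, and score 200 to 300 nuclei on each of two or three replicate slides, blinded.
- Improve labelling. A one hour apoptosis recipe can leave ends dark, probably because TdT adds natural dNTPs much faster than bulky dye nucleotides. Try 50 µM dye-dUTP with 10 µM total dNTPs for 12 hours at 37 °C in a dark, well humidified chamber. The gain is uncertain for your dye, so compare with your current recipe, judging by the irradiated minus sham difference relative to its scatter. Also try half and double your TdT concentration, and a T4 polynucleotide kinase pretreatment, since radiation leaves some 3′ phosphate ends that TdT cannot extend.
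- Find out what the four background spots are. If they persist without TdT, spin down the nucleotide stock and wash more before lowering its concentration. If they disappear, they are probably real ends, so shorten the time from blood draw, handle cells gently and exclude apoptotic nuclei by a fixed rule.
- Count the whole nucleus. Take z stacks at about 0.25 µm with a high NA oil objective, keeping detection settings constant.

Before committing donor samples, run 0, 0.25, 0.5, 1 and 2 Gy from three donors on two days. Detecting 0.5 Gy across a group will be easier than ranking individuals, so check that repeat measurements agree.

If spots remain too dim, try BrdUTP with antibody detection. If you mainly need a dose readout, γH2AX/53BP1 foci after 30 minutes at 37 °C resolve 0.5 Gy comfortably.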